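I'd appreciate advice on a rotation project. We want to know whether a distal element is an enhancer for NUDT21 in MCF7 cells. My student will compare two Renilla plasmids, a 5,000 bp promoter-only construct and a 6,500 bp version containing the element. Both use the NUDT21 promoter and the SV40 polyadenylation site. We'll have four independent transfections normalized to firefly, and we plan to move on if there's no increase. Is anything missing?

You need two more plasmids. With your promoter and cell line, a real enhancer can leave an SV40 reporter unchanged, or depress it, while stimulating one that ends in a weak proximal polyadenylation site.

Have your student copy both constructs, exchanging the entire SV40 site for NUDT21's proximal site and about 100 bp around it. In 24-well plates, use 400 ng of the 5,000 bp plasmid and 520 ng of the 6,500 bp one, scaling the new pair by length too. Add 100 ng firefly per well and measure after 24 hours.

Work out the element's normalized fold change for each ending, then take proximal over SV40. Expect about two to five if the combination is responsive, and about one if SV40 misses nothing. A high value probably reflects better processing, but that claim needs RNA measurements, and whether such enhancers act on cleavage, elongation or termination remains open.

Regardless of the ratio, perturb the native element and quantify NUDT21 isoforms alongside total mRNA, with and without activation. The endogenous effect is established only for PTEN, so yours needs its own test. Move on only if both the reporters and the locus show nothing.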